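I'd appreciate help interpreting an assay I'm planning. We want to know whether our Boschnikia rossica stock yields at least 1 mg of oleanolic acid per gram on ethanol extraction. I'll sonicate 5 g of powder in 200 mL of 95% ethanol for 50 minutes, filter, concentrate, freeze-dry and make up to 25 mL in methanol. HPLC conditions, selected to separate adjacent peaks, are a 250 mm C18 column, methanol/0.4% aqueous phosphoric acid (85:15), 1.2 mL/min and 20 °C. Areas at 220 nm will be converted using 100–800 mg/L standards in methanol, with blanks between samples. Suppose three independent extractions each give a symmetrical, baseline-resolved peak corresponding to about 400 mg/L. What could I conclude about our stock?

Your 400 mg/L in 25 mL represents 10 mg from 5 g, or 2 mg/g, so the assay would have to read twofold high to change the decision.

Unlike the standards, your samples contain other plant compounds. Could these alter the response? That matters in mass spectrometry, where compounds compete for ionisation, but UV absorbances simply add. Both solutions are injected in methanol, and the separated oleanolic acid reaches the detector in the same mobile phase, so its response should match closely.

A compound hidden beneath the peak would add area, with ursolic acid the obvious candidate. However, it would have to supply over half the signal without distorting the peak, under conditions chosen to separate close neighbours. That is unlikely, and an ursolic acid injection would readily confirm the separation. The samples also undergo filtration, drying and redissolution. Those losses don't cancel against the standards, but they make your estimate conservative.

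With retention matching your standard, you could conclude that the stock yields about 2 mg of oleanolic acid per gram by this extraction, comfortably meeting your 1 mg/g requirement.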